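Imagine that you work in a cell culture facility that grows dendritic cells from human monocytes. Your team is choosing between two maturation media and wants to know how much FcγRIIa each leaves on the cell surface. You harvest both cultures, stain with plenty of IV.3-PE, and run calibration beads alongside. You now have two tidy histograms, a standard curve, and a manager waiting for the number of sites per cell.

Before you answer, ask what the antibody has bound. Counting requires saturation, and at saturation IV.3 also attaches to FcγRIIb, which these cells can express. A medium that raises FcγRIIb could appear to raise FcγRIIa. You cannot dilute your way out, because you would then leave FcγRIIa uncounted.

Instead, cover FcγRIIb in every tube you count from. Put washed cells on ice with azide and add a validated Fc block. That limits Fc-mediated sticking but leaves the cross-reaction intact. Now add unlabeled aglycosylated 2B6 at 10 µg/mL, and wait about 15 minutes. Leave it in, add saturating IV.3-PE for about 20 minutes, and wash cold. Stain your beads at the same concentration, fit log capacity against log fluorescence, and subtract the converted fluorescence-minus-one background from the converted signal. Call the result antibody-binding sites.

Laboratories do not all agree about this effect, so test it on fresh blood, where 2B6 should nearly erase B-cell staining and spare monocytes. Then compare blocked and unblocked cells from each culture to see how much error you avoided.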